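Even after DNA stuck to cell surfaces is digested away, a culture given an uptake blocker can contain more added DNA than its control. When only rare cells normally take it up, leakage into drug-damaged neighbours probably overwhelms the inhibition. More generally, a total cannot show that one contribution fell if another rose to replace it.

**Exercise.**

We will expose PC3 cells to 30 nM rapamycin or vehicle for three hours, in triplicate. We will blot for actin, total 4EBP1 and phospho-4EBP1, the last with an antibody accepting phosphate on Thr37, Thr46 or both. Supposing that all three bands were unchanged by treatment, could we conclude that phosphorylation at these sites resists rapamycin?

**Solution.** The phospho band is itself a total, open to offsetting changes. Doubly phosphorylated molecules stand where the rare cells stood, and singly phosphorylated ones supply the competing signal. Here the drug can transfer molecules directly from the first group to the second. An unchanged band would fit either no response or a substantial loss of the double form, so resistance would remain unproven.

Counting cells helps with DNA uptake, but these forms coexist within a cell and need separating by mass. Digest 100–200 µg of each remaining lysate, leaving both sites on one peptide. Spike in equal heavy standards for each form and capture with the blotting antibody. By mass spectrometry, obtain each form's endogenous/standard ratio, divide treated by control, and correct for total 4EBP1. If the blot concealed a response, the double form should fall while the single form rises.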